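When can a trusted recipe give a false negative? The yeast complex CORVET links membranes together, but can seem inactive on vesicles designed for its less demanding relative, HOPS. Given a suitable lipid background, it works once the signalling lipid PI3P is raised to about a tenth of the total.

Likewise, a flow cytometry stain that finds the protein LRRK2 in human immune cells can show only background in normal mouse cells, probably because they make less of it. Both procedures suit an easy target and leave a harder one below detection.

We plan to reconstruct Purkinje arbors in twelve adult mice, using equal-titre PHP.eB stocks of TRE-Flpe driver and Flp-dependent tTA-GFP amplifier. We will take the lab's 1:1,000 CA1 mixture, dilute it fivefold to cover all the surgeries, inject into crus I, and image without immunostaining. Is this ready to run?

This recipe also comes from an easier target, and is being weakened further. CA1 neurons stand where HOPS and the human cells did. Purkinje cells are the harder case, probably because leaky Flpe starts their feedback loop less readily. Expect almost empty sections, easily blamed on the surgery. As with PI3P, one ingredient must be raised, whereas more sensitive detection would not start the loop.

Purkinje cells need a driver:amplifier ratio near 1:30, with 30–300 times more driver than CA1. Revise the plan as follows.

1. Omit the fivefold dilution, because activation drops nonlinearly with genomes per cell.
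2. Combine 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl twofold-diluted constitutive red marker.
3. Pilot this beside 1:10 and 1:100, with replicates, changing only the driver.
4. Inject 250 nl, wait three weeks, and count green cells among red Purkinje cells.
5. Run the cohort at the ratio giving separate arbors just outside the injection centre.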